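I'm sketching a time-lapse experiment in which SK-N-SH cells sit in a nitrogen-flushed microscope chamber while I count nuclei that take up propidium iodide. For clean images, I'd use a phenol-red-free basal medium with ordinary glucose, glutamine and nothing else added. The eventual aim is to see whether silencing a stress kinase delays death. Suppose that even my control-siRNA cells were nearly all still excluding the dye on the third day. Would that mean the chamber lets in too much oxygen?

I couldn't conclude that, because my imaging medium has no serum. With glucose available, serum-starved SK-N-SH cells largely survive three days of oxygen deprivation. Dye entry reports membrane failure just as enzyme leakage does, so a perfectly sealed chamber could give me that uneventful movie. It would tell me nothing about whether silencing the kinase protects.

Serum withdrawal hasn't behaved the same in every lab, so I'll test it on my own stage. I'll image equally seeded wells with 10% fetal calf serum and without, under nitrogen with CO2 and under air with CO2. At 24, 48 and 72 hours, I'll calculate the dead fraction and subtract that of the matching air control. If both media stay flat, then I'll investigate leaks, exposure length and whether the cells were growing.

Slower translation should itself protect serum-fed cells, so a protective knockdown will need a protein synthesis measurement too. If adding serum brings out the hypoxic death, I'll film the whole series in 10% serum and accept the extra background.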